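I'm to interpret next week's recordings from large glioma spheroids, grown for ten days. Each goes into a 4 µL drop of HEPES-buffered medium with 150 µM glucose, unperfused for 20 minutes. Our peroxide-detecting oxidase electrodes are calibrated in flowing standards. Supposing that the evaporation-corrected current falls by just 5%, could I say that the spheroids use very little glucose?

I'd be equating the amount of a reaction product with the amount of its precursor, after taking away the flow that ties them together. Product that isn't removed goes on giving signal. Old peroxide could therefore hold my trace nearly level with most of the glucose gone, and I'd be calling active tissue dormant.

Since other setups show little of this, the trace alone couldn't decide. I need an enzyme-free, hydrogel-coated electrode in each drop, and tissue-free drops alongside. I'll believe low uptake if the former carries comparatively little current and the latter read correctly. If accumulated peroxide is substantial, I'll record for hours and fit the evaporation-corrected current with a model of both species. A separate peroxide clearance measurement will tell me which rate constant describes glucose depletion, and I'll subtract the enzyme's consumption before saying anything about the spheroids.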